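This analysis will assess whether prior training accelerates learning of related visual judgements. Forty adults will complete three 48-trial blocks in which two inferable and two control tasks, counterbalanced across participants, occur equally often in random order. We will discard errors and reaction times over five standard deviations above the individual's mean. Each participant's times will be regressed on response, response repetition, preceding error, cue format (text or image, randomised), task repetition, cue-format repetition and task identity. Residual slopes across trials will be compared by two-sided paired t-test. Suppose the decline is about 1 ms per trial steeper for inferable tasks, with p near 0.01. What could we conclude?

A difference of 1 ms per trial amounts to roughly 140 ms over the session, so an artefact would need to be substantial and to affect inferable tasks selectively. General practice and fatigue act on both interleaved conditions, and counterbalancing spreads intrinsic task difficulty between them.

One place for an unseen error is the preliminary regression, which could remove part of the time trend. However, cue format and repetitions are essentially unrelated to trial number under random ordering. Preceding errors may cluster early, but they precede both kinds of task alike. This step might slightly flatten both slopes, but is very unlikely to create the difference.

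Discarding errors could hide a growing tendency to trade accuracy for speed. That would require a large change of strategy confined to inferable tasks within a random sequence, which is possible but not the likeliest reading, and it would show in the error rates.

Finally, removing task means hides where each curve starts. Inferable tasks could decline more steeply because they begin slower and merely catch up. To explain everything, the initial handicap would need to be around 140 ms. With the same tasks serving in both roles, training itself would have to impose that cost, and nothing described indicates that it does. The unadjusted curves would show it directly.

The reasonable conclusion is that correct responses speed up faster on tasks inferable from prior training, supporting accelerated learning over these 144 trials. Raw reaction time and accuracy curves should accompany the slopes. The result does not identify whether explicit inference or another form of transfer is responsible.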